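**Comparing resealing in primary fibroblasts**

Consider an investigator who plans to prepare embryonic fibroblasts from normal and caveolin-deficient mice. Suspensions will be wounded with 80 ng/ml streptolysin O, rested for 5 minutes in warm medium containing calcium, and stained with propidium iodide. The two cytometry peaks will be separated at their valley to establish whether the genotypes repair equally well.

The lone mild dose is the weak point. It can leave bright fractions alike while one dim peak shifts right and still counts as repaired. Incomplete resealing, perhaps through lingering pores, is a likelier explanation than heavier initial wounding.

Compare the genotypes at several doses from 50 to 300 ng/ml. Because laboratories' findings disagree, score identical files at the valley and at the upper margin of a toxin-free control. When shifted cells go uncounted, try the margin gate first, and adopt it if it consistently uncovers a difference.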